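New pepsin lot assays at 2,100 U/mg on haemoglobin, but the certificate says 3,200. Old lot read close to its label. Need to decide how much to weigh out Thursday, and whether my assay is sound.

Weigh on your measured 2,100 U/mg. For the INFOGEST target of 2,000 U/mL, that is 0.95 mg per mL of final gastric mixture, or about 19 mg for 20 mL.

Your assay is probably sound, since the old lot matched its label. The new lot may have lost activity, or its certificate may use a different method, so check the unit definition.

Before Thursday, assay both lots together from fresh solutions at pH 2 and 37 °C for ten minutes, using several concentrations to confirm linearity. Keep stocks on ice and no higher than pH 6.5. If the old lot holds, use your new-lot value and tell the supplier. If both read low, remake the haemoglobin, check its pH and repeat.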